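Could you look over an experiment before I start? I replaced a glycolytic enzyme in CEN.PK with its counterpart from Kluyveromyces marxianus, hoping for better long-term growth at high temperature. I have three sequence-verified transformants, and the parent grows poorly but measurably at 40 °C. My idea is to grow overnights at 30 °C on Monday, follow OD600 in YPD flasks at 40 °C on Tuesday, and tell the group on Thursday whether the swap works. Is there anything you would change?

Give the group your answer next week, because Tuesday's curves could overlap even if the swap works. A heat benefit can take a day or two to appear, possibly because cells initially rely on proteins and membranes built at 30 °C. That explanation has not been tested, and the delay is not well mapped across strains, so let your own data show its length. Extending Tuesday's run will not do, since saturated cells hardly divide. Keep them dividing in the heat as follows.

1. Pick five colonies of the parent and five of one transformant, and grow them separately in YPD at 30 °C. Never pool these lineages.
2. Start each at OD600 0.1 in 20 mL of YPD at 200 rpm and 40 °C, keeping within 0.5 °C. Run a second set at 30 °C to see whether the swap also helps without heat.
3. Read OD600 every 24 hours and dilute back to 0.1 in fresh YPD. The volume to carry over is 0.1 × final volume / measured OD600, so a reading of 2.5 would call for 0.8 mL of culture and 19.2 mL of medium.
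4. Carry on for seven passages, however discouraging the first two look. This is the step that matters most.
5. Graph all the readings, and add passages if either strain is still trending up or down. Make that decision from the trends, without consulting p values.
6. Commit beforehand to using the final three passages. Average them within each lineage, since they are repeated measurements, and compare five means against five with a two-sided Welch's t-test.

Look for a gap that holds day after day across lineages. A lone flask that suddenly improves may have picked up a mutation, which you can check with your other two transformants. Finally, a 24-hour density blends lag, rate and yield, so move your planned growth curve to a late passage if you want to quote a rate.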